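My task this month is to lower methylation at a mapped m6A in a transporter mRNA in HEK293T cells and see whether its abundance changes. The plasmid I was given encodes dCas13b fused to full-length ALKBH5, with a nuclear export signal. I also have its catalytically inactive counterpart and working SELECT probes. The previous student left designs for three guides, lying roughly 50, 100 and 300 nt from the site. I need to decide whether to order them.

The natural first move is to try those nearby guides, leaving the adenosine single-stranded for ALKBH5. Is there any reason not to? There would be if I had dLwaCas13a on a short linker to the isolated catalytic domain. That editor needs a spacer covering the base and can fail with a gap of only 3 nt.

My plasmid, though, is full-length ALKBH5 on dCas13b. It works from flanking positions, reportedly as far as about 3 kb away, so the narrow window of the other construct gives me no reason to redesign. I will check that the three guides are unique and order them as drawn.

Reported reach does not guarantee that each guide works, so I will compare them by SELECT. I will calculate 2^(−ΔΔCt) against an unmethylated position on the same transcript and a non-targeting sample, and keep the guide giving the most product. Then I will measure abundance with the inactive fusion alongside. Given this editor's range, I should also check other m6A sites on the transcript before assigning an effect to mine.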